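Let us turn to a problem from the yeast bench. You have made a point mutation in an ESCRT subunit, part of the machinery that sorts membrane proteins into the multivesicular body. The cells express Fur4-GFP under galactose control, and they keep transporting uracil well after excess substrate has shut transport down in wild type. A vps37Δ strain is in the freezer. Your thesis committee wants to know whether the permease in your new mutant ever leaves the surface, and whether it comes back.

Many of you would begin by adding cycloheximide to every flask, so as to follow only old protein. But cycloheximide prevents detectable return of Fur4, even in vps37Δ. You could see normal clearance and no recycling, and wrongly pronounce your mutant healthy. So we measure return without the drug, and we add it when we want return stopped.

Start with your mutant and vps37Δ, which is your positive control. Wild type cannot play that role, since its Fur4 ends up in the vacuole. Induce with galactose for about ninety minutes, then give glucose for twenty. That repression is what limits new synthesis. Measure radiolabeled uracil uptake, then withdraw carbon for about an hour, until the surface goes dark.

Divide each culture. One half gets glucose, and the other gets glucose with 0.1 mg/ml cycloheximide. At three, ten, thirty and sixty minutes, take pictures and measure uptake. Divide by the pre-starvation value and multiply by one hundred. Recovery in glucose alone is your recycling signal, and its absence in the other half confirms the block. Do look, because the block is documented for just one cargo, mutant and dose. Nor does it prove that recycling needs a newly made protein.

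Next, take fresh mutant and wild-type cells with Fur4 at the surface. Trigger endocytosis with either 40 µg/ml uracil, which allows return, or cycloheximide, and sample for up to two hours. Plot the drug cultures as percent starting uptake on a log axis against time. Those slopes are your internalization rates. If the mutant's is shallower, suspect entry. If they match and only uracil shows a delay, suspect recycling, though a mild entry defect remains possible.

Finally, because you used two different triggers, bring the committee supporting evidence. Check that surface Fur4 is ubiquitinated normally and that your allele does not worsen the 5-fluorouracil sensitivity of an ESCRT deletion.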